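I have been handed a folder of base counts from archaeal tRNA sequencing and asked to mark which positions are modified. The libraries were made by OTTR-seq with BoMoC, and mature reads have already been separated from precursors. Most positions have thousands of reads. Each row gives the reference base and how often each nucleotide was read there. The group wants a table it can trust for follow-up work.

My first instinct is to accept everything over 5%, but G and C often get there without any known modification. Could a base-specific test rescue that rule? No, because background also varies between sites, and this much depth makes the noisy ones significant.

So the rate threshold itself has to change. I will assign high confidence at adjusted p < 0.05 with over 10% misincorporation for G/C, or over 5% for A/U. Other significant positions become moderate-confidence candidates. Since those numbers are only starting values, I will inspect each base's background before sending anything.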